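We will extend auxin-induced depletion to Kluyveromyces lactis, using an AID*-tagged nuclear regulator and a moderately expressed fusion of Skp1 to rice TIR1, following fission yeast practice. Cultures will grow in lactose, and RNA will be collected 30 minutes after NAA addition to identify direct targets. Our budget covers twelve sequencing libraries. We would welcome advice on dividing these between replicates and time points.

The allocation depends on when the protein disappears, and that timing has been assumed from a design's success in another organism. Such gains do not reliably transfer, and replication cannot rescue samples collected too soon. If the fusion is slow here, the regulator will still be working at 30 minutes, and real targets will appear unresponsive.

There is a specific reason to suspect this. Although tethering should help ligase assembly, in S. cerevisiae the fusion takes about two hours to clear a nuclear reporter, while plain TIR1 takes about 20 minutes. The fusion does preserve the baseline, which plain TIR1 lowers by some 30%. As the cause is unknown, we cannot say which yeast K. lactis will resemble.

Before committing libraries, build the tagged strain with each receptor, under the same promoter, and with none. Compare uninduced abundance, then add NAA, starting with 1 mM, and blot at 0, 10, 20, 30, 60, 120 and 180 minutes. This should reveal both leak and speed. Keep the least leaky receptor that clears the regulator soon enough, and set the harvest from its curve. Then sequence triplicates of that strain and the receptor-free control, before treatment and at that time.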